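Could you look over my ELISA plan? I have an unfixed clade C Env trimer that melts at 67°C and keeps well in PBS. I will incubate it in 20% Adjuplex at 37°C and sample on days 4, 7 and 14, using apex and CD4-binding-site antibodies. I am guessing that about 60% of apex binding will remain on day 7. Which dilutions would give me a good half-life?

Move your sampling earlier, because every planned sample could read as background. Adjuplex is carbomer-lecithin, which can eliminate detectable binding within three days despite that melting temperature. Saponin complexes would leave about half after a week. Pilot 0, 2, 6, 12, 24, 48 and 72 hours, reading later samples at the lowest practical dilution. Expect both antibodies to lose signal together, so calculate each as 100 × response / untreated starting response within the linear range. Run native gels too. Evidence covers few trimers, so let your pilot set the final times and dilutions.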